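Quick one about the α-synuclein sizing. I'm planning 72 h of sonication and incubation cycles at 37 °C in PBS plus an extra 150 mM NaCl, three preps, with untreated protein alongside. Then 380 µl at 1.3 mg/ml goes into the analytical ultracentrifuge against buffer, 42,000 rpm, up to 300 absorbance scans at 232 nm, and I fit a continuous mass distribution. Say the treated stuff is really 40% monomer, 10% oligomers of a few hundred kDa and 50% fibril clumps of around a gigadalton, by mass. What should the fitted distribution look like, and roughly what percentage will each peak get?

The spin itself determines which species you get to measure. A gigadalton clump should sediment at roughly a thousand Svedbergs or more, depending on its shape. At 42,000 rpm it crosses the solution column in a couple of minutes or less, so it will pellet largely during acceleration, before useful scans begin. Taking 300 scans won't recover it. Monomer, at about 1 S, and oligomers, at roughly 10 S, remain measurable, and the fit reports percentages of that remaining signal.

The buffer and salt should be transparent enough at 232 nm, but the protein absorbs strongly there. Check that your starting absorbance is in the linear range, especially for the untreated sample.

Expect two peaks: about 80% monomer near 14 kDa and 20% oligomer at a few hundred kDa, with no fibril peak. Both shares will be double their true values, and a shared frictional ratio may shift the apparent masses somewhat.

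To recover 40:10:50, compare the integrated signal with the matched untreated protein, diluting both equally if needed. About half should be missing. Confirm this by assaying supernatant and pellet, since tube losses would also reduce the signal, and start at around 3,000 rpm to see the clumps.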